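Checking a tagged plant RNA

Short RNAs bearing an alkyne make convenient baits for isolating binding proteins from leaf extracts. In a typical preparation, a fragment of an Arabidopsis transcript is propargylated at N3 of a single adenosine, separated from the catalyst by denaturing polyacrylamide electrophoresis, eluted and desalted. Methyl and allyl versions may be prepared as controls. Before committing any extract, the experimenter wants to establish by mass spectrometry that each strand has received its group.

The purified propargyl bait should be 28 Da heavier than unmodified RNA, although the reaction initially adds 38 Da. An alkyl group on N3 exposes C2 to attack by water, which opens the six-membered ring. The formamide so produced goes on to shed its formyl group, leaving a stable aminoimidazole. A prediction based on simple addition is therefore 10 Da too high, and one that ends at the formamide is 28 Da too high.

Begin by listing three shifts for each group: the alkyl increment Δ, Δ + 18.01 and Δ − 9.98. These are +38.02, +56.03 and +28.03 Da for propargyl, +40.03, +58.04 and +30.05 Da for allyl, and +14.02, +32.03 and +4.03 Da for methyl.

Next, consider handling. Propargyl conversion appears essentially complete after gel purification. Methyl and allyl adducts convert only partly, so those controls may show all three masses.

Then record spectra of untreated RNA, fresh crude reaction and purified bait. A change from +38 to +28 Da supports opening and deformylation, and should not be read as dimethylation, formylation or damage to the tag. Confirm that the alkyne survives by copper-catalysed coupling to biotin azide, which should retard the band on a gel.

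If doubt remains, digest the RNA to nucleosides for positive-mode LC-MS. Extract m/z 296.13 for the final product, 324.13 for the formamide and 306.12 for the intact adduct. The product appears to absorb poorly at 260 nm and can elute with guanosine, so the UV trace may show only diminished adenosine. Compare any persistent 306.12 peak with retention standards of the stable N1, N6 and 2′-O isomers.

This pathway is inferred from short RNAs and should not be assumed for deaza or deoxy analogues. Neither its rate nor the responsible purification step is established. After a different cleanup, search for every form.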